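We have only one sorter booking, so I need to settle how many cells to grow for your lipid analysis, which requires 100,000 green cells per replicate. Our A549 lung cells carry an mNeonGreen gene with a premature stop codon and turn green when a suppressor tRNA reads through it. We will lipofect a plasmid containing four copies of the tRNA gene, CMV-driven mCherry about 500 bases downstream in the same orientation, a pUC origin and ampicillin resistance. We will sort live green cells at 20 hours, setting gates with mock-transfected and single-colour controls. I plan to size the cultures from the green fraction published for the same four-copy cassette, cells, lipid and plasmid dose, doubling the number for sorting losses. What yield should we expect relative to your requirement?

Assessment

Doubling the culture gives us 200,000 green cells on paper. If harvesting and sorting recover 50 to 70%, we collect 100,000 to 140,000, so there is little room for our green fraction to fall below the published one.

Matching the cells, lipid and dose should make delivery similar. Adding mCherry lengthens the plasmid and reduces copies per microgram, but only modestly. Spillover from red into green should be small and is covered by the single-colour controls. The pUC origin and ampicillin gene are routine and give us no particular reason for concern.

The same cassette need not produce the same amount of tRNA in different surroundings, however. The tRNA genes are transcribed by RNA polymerase III, and ours sit only 500 bases from a very strong polymerase II enhancer and promoter. Nearby polymerase II activity can repress tRNA genes. CMV points away from them, which makes direct collision less likely, but its bound factors, divergent transcription and any transcription continuing around the circular plasmid could still interfere. Nothing given establishes that the published fraction came from this arrangement.

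A drop in tRNA would matter because the suppressor competes with release factors at the premature stop. Less tRNA means less full-length mNeonGreen, and at only 20 hours, dim cells have had little time to cross the gate. We could therefore see plenty of red cells and few green ones. Merely halving the green fraction would leave us with 50,000 to 70,000 per replicate.

Our working forecast should be fewer than 100,000 green cells per replicate at the planned scale. A shortfall seems more likely than not, though we cannot calculate its size. Before the booking, we should transfect a small culture with this exact plasmid and measure the live green fraction on an analyser at 20 hours. Dividing 200,000 by that fraction gives the minimum number of live cells to harvest for each replicate.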